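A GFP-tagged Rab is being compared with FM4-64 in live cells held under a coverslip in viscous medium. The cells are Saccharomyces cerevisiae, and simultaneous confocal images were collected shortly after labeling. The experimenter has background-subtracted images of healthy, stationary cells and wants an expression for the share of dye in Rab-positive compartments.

Dye intensity comes from every stained compartment. In immobilized Tetrahymena, these can include apparent multivesicular phagosomes that develop on the slide, so affected cells must be excluded. Budding yeast do not phagocytose, so that exclusion has no role here, and the ordinary calculation applies.

Threshold each channel separately. Each pixel's dye intensity is approximately proportional to the dye it contains, so summing over the dye mask gives the total, T. Summing over pixels in both masks gives the Rab-associated portion, S. The share is therefore S/T. Calculate it for all the healthy, stationary cells.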